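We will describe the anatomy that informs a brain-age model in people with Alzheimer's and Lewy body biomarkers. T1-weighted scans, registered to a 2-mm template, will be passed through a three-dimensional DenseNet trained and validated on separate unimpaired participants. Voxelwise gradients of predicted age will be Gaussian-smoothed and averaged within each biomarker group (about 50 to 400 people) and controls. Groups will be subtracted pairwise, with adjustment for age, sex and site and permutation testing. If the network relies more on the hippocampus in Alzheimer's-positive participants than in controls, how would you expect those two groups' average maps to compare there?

Let's follow one hippocampus through the pipeline. In an Alzheimer's-positive participant it has often shrunk, with dark fluid replacing grey tissue along its edge. The scan captures that state, registration puts it near the template position, and the gradient asks how predicted age would change if each voxel brightened slightly. If the network leans more heavily on this region, small changes there should generally move its prediction more.

Could we just be looking at gradient noise? Individual maps are speckled, but we smooth them and average 50 to 400 people, cutting independent noise roughly seven- to twentyfold. Patterns imposed by the architecture won't average away, but both groups pass through the same network and attribution method, so their shared component largely subtracts out. To mislead us, an artefact would have to differ consistently between groups at the hippocampus after adjustment for age, sex and site. That is possible, but less likely than the reliance we have assumed, and permutation testing handles the chance differences.

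We should also think about sign. Brightening a voxel at the tissue edge resembles restoring tissue, which should lower predicted age, so strong reliance can appear as a negative gradient. Neighbouring positive and negative values may partly cancel during smoothing, and atrophy shifts the boundary slightly. Erasing the difference would require nearly balanced signs or substantial misalignment. With registered scans and tissue loss running in a consistent direction, some blurring and weakening is more likely.

We would therefore expect stronger hippocampal saliency in the Alzheimer's-positive average than in controls, with a difference cluster over the hippocampus and its fluid border. We should read stronger as larger in magnitude, since a signed map may be more negative there. That cluster would describe the model's greater sensitivity to the region, without measuring how much tissue has been lost.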